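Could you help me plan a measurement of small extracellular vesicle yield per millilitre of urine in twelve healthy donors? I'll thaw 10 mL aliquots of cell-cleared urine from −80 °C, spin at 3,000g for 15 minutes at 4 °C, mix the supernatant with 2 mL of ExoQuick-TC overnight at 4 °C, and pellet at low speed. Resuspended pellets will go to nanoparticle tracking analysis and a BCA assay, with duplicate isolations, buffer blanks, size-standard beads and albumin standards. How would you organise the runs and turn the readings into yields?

Neither readout responds specifically to vesicles. Tracking counts objects that scatter enough light, while BCA measures copper reduction by protein and other reductants. ExoQuick also precipitates uromodulin (Tamm–Horsfall protein), which healthy urine contains at roughly tens of micrograms per millilitre, generally well above vesicle protein. Even partial recovery could dominate BCA, and its aggregates can register as particles. Vesicle-free urine could therefore give convincing readings, while duplicates agreed and buffer blanks stayed clean.

There is also an opposing loss. Freezing and cooling encourage salts and uromodulin networks to sediment with trapped vesicles, which the 3,000g spin then discards. Both errors vary between donors and cannot be assumed to cancel.

A pilot should come first. Warm and vortex the thawed urine, release vesicles from the initial pellet with DTT, re-clear, and pool the supernatants. After precipitation, use size-exclusion chromatography to reduce polymer, soluble protein and DTT, which interferes with BCA. Check fractions for CD9 or TSG101 and residual uromodulin. Include reagent-only and vesicle-depleted urine controls, and count before and after detergent lysis. Then process each donor's duplicates in separate, randomised batches, with a pooled urine control and fixed camera settings.

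Yield per millilitre equals the background-corrected concentration multiplied by the dilution factor and final sample volume, divided by 10 mL. Report creatinine-normalised values too. As written, the protocol gives precipitated particles and protein per millilitre, probably overstating recovered vesicles, especially by BCA. Detergent-sensitive counts from marker-positive fractions provide a more defensible estimate of recovered, detectable vesicles.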